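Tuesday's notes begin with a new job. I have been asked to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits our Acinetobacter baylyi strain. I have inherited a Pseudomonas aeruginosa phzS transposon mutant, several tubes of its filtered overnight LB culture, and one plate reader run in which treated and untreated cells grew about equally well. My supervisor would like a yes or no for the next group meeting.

A quick "no" could declare the cells resistant to something they never met. The pathway suggests that losing PhzS should make 5MPCA pile up, yet such Pseudomonas supernatants can be nearly empty of it. Other labs' experience is mixed, so I should check ours. I will mix an aliquot 1:1 with methanol and look for m/z 239.0815 by positive-mode LC-MS.

For a better supply, I need E. coli K-12 with constitutive phzA-G, phzM and phzS on a low- to medium-copy plasmid, with phzS frameshifted at nucleotide 998. Dropping that gene altogether is tempting but untested.

I will shake it overnight in LB at 30 °C. The antibiotic stays in if Acinetobacter tolerates it, since I would otherwise lose yield. After spinning, filtering and confirming the product, I will add dithiothreitol to 5 mM at the last moment, because reduction makes the filtrate more active.

My empty-vector, precursor-only and complete-pathway controls need identical additions, and I must titrate dithiothreitol alone. I will start undiluted, halve from there and aerate well. Any effect I report will belong to the mixture of 5MPCA and its red derivatives.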